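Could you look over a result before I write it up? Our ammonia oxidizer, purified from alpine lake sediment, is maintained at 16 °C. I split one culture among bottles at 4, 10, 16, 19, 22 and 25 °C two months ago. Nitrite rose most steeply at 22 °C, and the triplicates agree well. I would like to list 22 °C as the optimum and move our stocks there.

A cold-adapted ammonia oxidizer can make nitrite fastest at first at a temperature it cannot sustain, and its decline can continue beyond the second passage. Leave your stocks where they are. Run the 16, 19, 22 and 25 °C triplicates through at least three passages, always transferring 20% at the same nitrite concentration. Compare the exponential slopes of ln(nitrite) against time, and drop any temperature that keeps losing ground to 16 °C. List the fastest stable one, which may still be 22 °C. Give your cold bottles about a year.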